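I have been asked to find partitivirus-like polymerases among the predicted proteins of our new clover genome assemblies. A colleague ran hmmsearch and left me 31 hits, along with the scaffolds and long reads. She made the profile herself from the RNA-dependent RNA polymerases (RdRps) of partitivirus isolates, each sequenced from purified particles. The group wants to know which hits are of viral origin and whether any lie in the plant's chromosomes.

Every sequence behind her profile is the polymerase of an established RNA virus. That matters because a score measures resemblance to the training sequences, whatever the profile is called. Had she used Pfam's PF05919 or PF00680, whose source alignments have included reverse transcriptase (RT) relatives, even strong hits might be maturases or group II intron proteins. I would then have to divide the alignment with a tree and build competing RdRp and RT profiles. Her alignment has no RT group to separate, so I will take the search as it stands and do the ordinary validation.

First, I will compare the hits against RTs, as I would with any profile, since these are distant homologues and plentiful in plants. Anything with a strong RT BLAST match or an RT-like PalmScan core goes. A match to an uncharacterized plant protein is no reason for rejection, because that protein may be an unlabelled viral copy.

Second, I will require at least two of the following, remembering that the cutoffs are heuristic and the tests overlap.

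- PalmScan finds an RdRp core.
- The predicted structure matches an RdRp at over 100 bits in Foldseek.
- BLASTP gives over 50 bits against a known RdRp.
- The RdRp HMMER domain score exceeds 50.
- The branch length to the nearest known RNA virus is below 1.5.

My tree will include RTs, so that candidates are free to fall somewhere other than beside a virus.

Third, I will pass known RTs and RdRps that she did not train on through the same checks, and record how many of our 31 hits survive each step.

Finally, I will look for long reads joining each survivor to flanking clover DNA. Those with supported junctions can be reported as endogenous. Her profile needs no rebuilding.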